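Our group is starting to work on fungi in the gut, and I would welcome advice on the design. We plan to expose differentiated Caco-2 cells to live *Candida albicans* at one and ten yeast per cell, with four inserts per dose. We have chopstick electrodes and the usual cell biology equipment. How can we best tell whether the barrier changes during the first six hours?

Most people would start by plotting resistance every hour and waiting for a drop. With live yeast you will get a rise for about six hours instead, and at your higher dose it will conceal junctions that are already opening. Use the electrodes to accept monolayers beforehand, and build the experiment around two other readouts.

For your six-hour window, examine the junctions. Seed extra inserts so you can image ZO-1 at around two hours and probe membrane fractions for occludin and ZO-1 at two, four and six.

For permeability, load the apical compartment with Lucifer Yellow at 1 mg/mL and monitor basal fluorescence from the beginning (excitation 425 nm, emission 540 nm). Divide the treated increase by the yeast-free increase and multiply by 100. A result dependably above 100 is a leak, but it takes about seven hours to emerge, so an earlier negative is inconclusive.

Include baker's yeast as a harmless comparison and a cytotoxicity assay to detect dying cells, and extend the run to at least seven hours.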